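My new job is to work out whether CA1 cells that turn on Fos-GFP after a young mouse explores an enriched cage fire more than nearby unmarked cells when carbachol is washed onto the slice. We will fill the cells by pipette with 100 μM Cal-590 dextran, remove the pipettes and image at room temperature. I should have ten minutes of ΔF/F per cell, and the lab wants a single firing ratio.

First I must measure what a spike is worth in each group. In slices like ours, marked cells produce lower ΔF/F peaks from the same number of spikes, so a common scale could hide the very increase I am looking for. Similar decay times would not rule that out.

I will patch marked and unmarked neighbours from several mice, in carbachol, with our usual dye, optics, temperature and delay after exploration. Using 4-ms pulses, I will drive 1, 3, 5, 7 and 9 spikes at 50 Hz. Then I will compare peak and area per recorded spike, and see what fraction our software recovers at realistic noise.

Tight agreement would justify shared settings here. Otherwise, I will divide the marked-to-unmarked ratio of area per second by g, the corresponding ratio of area per spike. That is only a first attempt at correction, resting on near-linear responses and a stable g. I will include uncertainty across mice and quote a range if g depends on train length.

Until that calibration is done, I will give the lab only a fluorescence ratio.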